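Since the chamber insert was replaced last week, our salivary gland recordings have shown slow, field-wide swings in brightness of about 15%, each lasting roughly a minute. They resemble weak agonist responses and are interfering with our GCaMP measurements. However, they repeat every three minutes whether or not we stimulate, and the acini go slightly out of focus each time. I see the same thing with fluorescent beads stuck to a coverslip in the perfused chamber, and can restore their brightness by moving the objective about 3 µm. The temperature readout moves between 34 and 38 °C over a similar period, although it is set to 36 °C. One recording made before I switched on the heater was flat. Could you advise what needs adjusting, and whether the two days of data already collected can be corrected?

The heater's feedback loop is oscillating, and thermal expansion is shifting the focus. Most likely the new insert has displaced the control thermistor or makes poor thermal contact. Reseat both, keeping the sensor close to the heater and, if it is a bath probe, submerged.

If cycling continues, lower the gain or retune the controller, or fall back on constant power with steady flow while monitoring temperature. Confirm with 15 minutes of bead imaging.

The existing data are only partly recoverable, because defocus changes which cells you sample and temperature affects both GCaMP and calcium signalling. Large, fast responses may be usable against a local baseline, but repeat experiments involving weak or slow ones. Filtering would remove real responses along with the artefact.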